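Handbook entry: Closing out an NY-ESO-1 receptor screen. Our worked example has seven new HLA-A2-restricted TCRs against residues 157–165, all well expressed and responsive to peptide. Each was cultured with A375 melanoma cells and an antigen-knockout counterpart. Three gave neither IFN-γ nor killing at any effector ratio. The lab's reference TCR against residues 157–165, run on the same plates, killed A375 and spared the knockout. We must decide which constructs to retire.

We normally retire nonresponders, which can waste good receptors when a line displays too little of their epitope.

1. Check what the reference recognizes, because only a response to the same epitope validates a target. Without one, you would need higher antigen expression and another cell background.
2. Accept A375 here, because the reference shares the candidates' epitope and its killing depends on antigen.
3. Retire the three without screening extra lines, because they missed a demonstrably presented epitope.
4. Advance the others if they spare the knockout, since that supports specificity.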